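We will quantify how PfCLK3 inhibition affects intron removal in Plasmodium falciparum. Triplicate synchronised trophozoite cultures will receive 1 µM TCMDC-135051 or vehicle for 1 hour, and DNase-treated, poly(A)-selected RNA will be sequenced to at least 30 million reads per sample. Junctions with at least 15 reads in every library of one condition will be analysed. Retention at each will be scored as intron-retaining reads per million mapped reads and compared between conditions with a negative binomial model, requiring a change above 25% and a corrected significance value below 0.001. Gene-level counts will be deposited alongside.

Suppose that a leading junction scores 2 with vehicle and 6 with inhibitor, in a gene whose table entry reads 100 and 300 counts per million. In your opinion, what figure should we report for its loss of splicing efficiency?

Report no detectable loss of splicing efficiency at this junction. The retention score rose threefold, but so did the gene's abundance, giving 2/100 = 0.02 with vehicle and 6/300 = 0.02 with inhibitor. The abundance-adjusted change is 1.0-fold, or 0%.

Reads per million corrects for library size but not for how much of each transcript is present. Three times as much RNA, spliced equally well, yields three times as many intron-retaining reads. The 15-read filter only ensures some coverage, and the negative binomial test could correctly find a highly significant increase in those reads without any change in the fraction spliced. The four extra retention reads per million are also far too few to account directly for the gene's increase of 200.

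Reanalyse all junctions using retained reads as a fraction of retained plus spliced reads in each replicate, or test for an interaction between treatment and read type. PfCLK3 inhibition may well impair splicing elsewhere, but this leading hit is explained by increased transcript abundance.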